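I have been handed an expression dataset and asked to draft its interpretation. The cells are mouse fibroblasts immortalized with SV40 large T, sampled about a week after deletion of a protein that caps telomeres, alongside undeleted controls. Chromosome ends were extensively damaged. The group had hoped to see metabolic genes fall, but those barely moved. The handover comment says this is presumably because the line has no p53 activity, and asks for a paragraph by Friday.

Before I repeat that explanation, I need to see whether it is true. Large T only inhibits p53, and a week of widespread uncapping can outweigh the inhibition. Provided the gene is intact, I actually expect Cdkn1a well up, Mdm2 probably up, and growth arrested.

So I will confirm the genotype, then test the ranked genes against the Hallmark p53 and senescence sets. I want Mdm2 and Gdf15 to support Cdkn1a, since it can be induced by other routes. Quantitative PCR against the controls will give me the magnitude. I should also ask for blots confirming the deletion and for a colony assay, because overgrowth by undeleted cells could hide a response.

If the targets are induced, the suggested explanation has to go. My paragraph will say that metabolic genes changed little despite induction of p53 targets. I cannot exclude partial dampening by large T, and the evidence on that is thin, so I will recommend checking the negative result in nonimmortalized fibroblasts.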